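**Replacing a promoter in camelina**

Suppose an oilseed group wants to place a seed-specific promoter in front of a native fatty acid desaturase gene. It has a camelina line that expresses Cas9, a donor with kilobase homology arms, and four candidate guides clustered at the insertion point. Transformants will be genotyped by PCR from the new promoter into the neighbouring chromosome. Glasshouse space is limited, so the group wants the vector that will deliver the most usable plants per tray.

Most people would first load all four guides into the vector and count junction bands. Both choices can mislead. In Arabidopsis, when one guide already supports efficient knock-in, further cassettes may contribute no extra cutting and can leave only a fraction of the precise yield. Duplicates and distinct guides both carry this risk. Because a junction assay also detects insertions that are correct at just one end, it can make a worse vector look equally good.

That knowledge comes from few loci, other laboratories report mixed outcomes, and it may not transfer to camelina or to stronger Cas9 expression. The following procedure starts from one cassette and lets you check the matter in your own material.

1. Test each guide by itself, measuring indels in about twenty transformants. Use the intended Cas9 line, since rankings from all-in-one vectors may not carry over.

2. Assemble the donor with a single cassette of the top guide. Resist including another for safety.

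3. Keep two tallies, one for junction-positive plants and one for precise plants. A precise plant must yield the correct full-length allele with primers lying beyond both arms. In polyploid camelina, make sure those primers distinguish the targeted gene copy.

4. If a few percent of transformants are precise, stay with that vector. If only about one in two hundred is, try three copies of the guide or all four guides, and also the second-ranked guide alone. These rates are rough reference points. Always grow the original construct beside the alternatives.

5. Ask whether the additions increased both indel frequency and precise yield. Use Fisher's exact test for two vectors, or a trend test across cassette numbers. Small counts will leave close rankings unresolved.

6. Allocate glasshouse space from the precise fraction p. Roughly 3/p transformants give a 95% chance of at least one usable plant, so a rate of 2% calls for 150.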